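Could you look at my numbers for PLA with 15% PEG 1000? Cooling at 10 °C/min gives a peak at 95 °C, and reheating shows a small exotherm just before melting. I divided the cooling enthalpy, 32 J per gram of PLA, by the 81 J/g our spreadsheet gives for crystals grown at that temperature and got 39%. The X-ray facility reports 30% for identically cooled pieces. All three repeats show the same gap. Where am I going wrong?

Most likely your spreadsheet assumes the wrong crystal form. Its 81 J/g is for disordered alpha prime crystals, which neat PLA forms at 95 °C. PEG shifts alpha formation to lower temperatures, so your blend probably forms alpha at this cooling rate. Alpha's enthalpy is 45.7 + 0.74T − 0.0011T² J/g, with T in °C, or 106 J/g at 95 °C, and 32/106 gives 30%.

The exotherm before melting does indicate alpha prime converting to alpha, but a little alpha prime can grow gradually during reheating, without any cold crystallization peak. It needn't have been there after cooling.

I'd check these in order:

1. Confirm the form, since it can vary with PLA grade. In the existing pattern, look for the strongest reflection near 16.7° for alpha or 16.4° for alpha prime (two theta, copper radiation), and a clearer alpha peak near 22.3°. If it's alpha, use 106 J/g.

2. Ask the facility whether they corrected for PEG and how they fitted the amorphous halo. Your figure is per gram of PLA, while X-ray crystallinity normally refers to the whole sample. On that basis your 30% becomes about 26%, still within the usual disagreement between these methods. Broad, weak reflections are easily lost into the halo, lowering their result by several points. A melt-quenched piece of the same blend, measured promptly, gives them a better halo to fit.

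3. Recheck the integration. Moving the limits or changing to a sigmoidal baseline can shift the area by 2 J/g, worth about two points. Also confirm that the software and spreadsheet haven't both corrected for PLA content.

If a larger gap survives, run a first heat on an actual X-ray piece alongside one cooled in the DSC. Different net melting enthalpies would show that their cooling or storage histories differed after all. Otherwise, report both results on the same basis, stating the crystal form and reference enthalpy you used.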